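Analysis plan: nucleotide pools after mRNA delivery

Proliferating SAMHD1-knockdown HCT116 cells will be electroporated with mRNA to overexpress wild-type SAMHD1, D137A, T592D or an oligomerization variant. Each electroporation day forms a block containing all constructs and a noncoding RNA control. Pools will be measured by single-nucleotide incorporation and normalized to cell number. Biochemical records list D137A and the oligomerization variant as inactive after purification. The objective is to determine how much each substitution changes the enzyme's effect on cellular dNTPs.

Every block will include the catalytic mutant D207N as the hydrolase-dead control, with matched protein expression confirmed by immunoblot. Neither D137A nor the oligomerization variant will serve as a null or be pooled with the controls. Regulatory mutants can retain activity in overexpressing cells even when purified preparations show none, so treating them as background could conceal real depletion.

Predictions will be recorded by mutation class. We expect the catalytic mutant near the RNA control, D137A between that control and wild type, and T592D near wild type. The oligomerization variant may also lower pools. Because the supporting evidence is narrow and reports from different laboratories are mixed, a pilot will check this order and supply effect sizes for our system.

The primary outcome for each dNTP will be R = (control − mutant) / (control − wild type), with noncoding RNA taking the place of empty vector. Values of zero and one denote absent and wild-type depletion, respectively. We will calculate R within blocks, report its mean and confidence interval across independent days, and contrast each mutant with both references. It will not be reported as fractional catalytic activity, because pools also respond to synthesis and consumption.

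Validation will require D207N to have R near zero and LC-MS/MS to reproduce the ranking. Failure of either check will be investigated before the variants are interpreted.

Mutants with R above zero will receive two follow-up tests. An mRNA titration toward endogenous protein levels will assess compensation by abundance, and delivery into knockout cells will assess help from residual subunits. Both mechanisms remain hypotheses.

Any downstream phenotype will be a separate endpoint, and its loss will not count as evidence of lost hydrolysis. Conclusions will be restricted to SAMHD1 overexpression in these cycling cells.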